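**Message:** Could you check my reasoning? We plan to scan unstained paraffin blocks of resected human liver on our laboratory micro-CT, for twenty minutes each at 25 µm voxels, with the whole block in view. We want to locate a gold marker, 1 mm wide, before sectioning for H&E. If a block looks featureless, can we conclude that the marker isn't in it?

**Reply:** The first worry would be a marker outside the imaged region, but you cover the entire block. You are also interpreting an empty image, and objects can be invisible when they resemble their surroundings in density. That probably explains why liver microanatomy in wax shows up in some laboratories and not others. Anyone seeking sinusoids should check a long, drift-corrected, phase-retrieved scan of a narrow core against sections, and if necessary freeze-dry fixed tissue before scanning and histology, at the cost of up to about 70% of its volume.

Your liver may well look blank too, but that cannot change your answer. Gold is about twenty times as dense as wax, and your marker spans forty voxels, so it will be conspicuous regardless. Run the short scans on the intact blocks, record featureless ones as marker-free, and section them as usual.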